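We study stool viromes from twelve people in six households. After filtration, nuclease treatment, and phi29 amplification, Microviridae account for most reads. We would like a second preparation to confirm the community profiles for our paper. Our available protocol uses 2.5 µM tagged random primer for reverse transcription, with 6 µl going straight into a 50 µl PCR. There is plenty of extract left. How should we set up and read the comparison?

This comparison cannot confirm the profiles by itself. Your second protocol, sequence-independent single-primer amplification (SISPA), can recover Microviridae as heavily as phi29 does, even without second-strand synthesis. A plausible reason is that reverse transcriptase copies single-stranded DNA while double-stranded genomes remain closed to primers. Proceed as follows.

1. Work out what enters the PCR. Maximum primer carryover is the reverse transcription concentration times the transferred volume, divided by the PCR volume. Yours is 2.5 × 6 / 50 = 0.3 µM, enough to supply the second tag. Adding a cleanup could change the outcome.

2. Write down your prediction. Expect a similar or somewhat higher Microviridae share. Compare each person with themselves, since people generally differ more than enriched workflows do.

3. Decide what each library is for. SISPA may deliver more viral reads, whereas phi29 may give longer contigs, more complete genomes, and less ribosomal contamination.

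4. Map reads to your assemblies combined with a gut virus catalog. Summarize by family and genome type, then repeat without Microviridae and Caudoviricetes to reveal differences they mask. Include RNA virus references before concluding that RNA viruses are scarce.

5. Test abundance independently, which matters most for your paper. Run quantitative PCR for the dominant Microviridae and several double-stranded phages on unamplified extract, and compare their copy ratios with their sequencing coverage ratios. Alternatively, add known single- and double-stranded spike-ins before amplification, or make libraries that capture single-stranded DNA without preamplification. Standard unamplified libraries underrepresent it and would mislead you.

The evidence is thin and labs have had mixed results, so check the prediction on a few extracts first. Neither bias has an established size. The expectation may also fail with other specimens or with heat denaturation and tagged Klenow extension, and unenriched stool and occasional donors yield more double-stranded DNA viruses.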